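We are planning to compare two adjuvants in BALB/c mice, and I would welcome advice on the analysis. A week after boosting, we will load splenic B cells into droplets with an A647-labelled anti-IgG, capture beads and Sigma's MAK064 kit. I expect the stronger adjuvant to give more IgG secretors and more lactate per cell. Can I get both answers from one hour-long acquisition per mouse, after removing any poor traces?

A quick analysis would understate lactate release and could misjudge the adjuvants. Many poor traces will come from A647 fading, which affects about 10–60% of occupied droplets with this kit, depending on immunization and timing. Their IgG cannot be measured, and removing them leaves a sample biased toward lower lactate.

Add a kit-free acquisition for every mouse, and photograph both runs roughly every ten minutes. Work from the entire droplet's A647 signal, as dividing bead signal by droplet signal can disguise the decline. Express the drop from the first reading to the lowest subsequent one as a percentage of the first. Among occupied droplets without kit, find the median drop and add three standard deviations. Flag droplets beyond that value, check that they were tracked correctly, and give the flagged percentage for each adjuvant.

Do this before calculating secretion. The unflagged secretors tend to be richer in very high producers than a kit-free sample, although the kit itself could alter secretion or detection. Label flagged IgG unmeasurable, compare lactate with those cells retained, and count secretors in the kit-free acquisitions.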